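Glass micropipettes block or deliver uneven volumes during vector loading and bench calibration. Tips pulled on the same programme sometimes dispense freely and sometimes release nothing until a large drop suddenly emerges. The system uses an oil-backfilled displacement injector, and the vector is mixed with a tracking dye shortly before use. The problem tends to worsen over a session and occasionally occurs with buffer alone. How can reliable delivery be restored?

The likeliest cause is trapped air combined with a partly blocked tip. A bubble absorbs the plunger's movement until pressure clears the obstruction, releasing the stored volume as one drop. Trouble with buffer alone and deterioration over a session point to a leaking seal or liquid drying at the tip, with dye particles an added possibility.

Replace worn O-rings, check that the plunger is straight and the glass is the specified size, and fire-polish the back end so it cannot cut the seals. Backfill completely with degassed mineral oil, expel some after mounting, and load slowly, at about 10 to 20 nL/s. Discard any pipette containing a bubble.

Trim or bevel tips under a microscope to about 20 to 30 µm, since identical pulls do not guarantee identical openings. Park them in sterile buffer between injections. Filter the dye stock at 0.22 µm, keep Fast Green at about 0.05% final, spin the mixture briefly and load from the top.

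To isolate the fault, dispense ten pulses under oil with a fresh pipette, using buffer, then buffer with dye, then the vector mixture. A 100 nL sphere is about 0.58 mm across. Lag or continued flow with buffer suggests air or a leak, while failure only after an addition implicates that ingredient. If buffer still fails with new seals and a wider tip, have the plunger drive serviced.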